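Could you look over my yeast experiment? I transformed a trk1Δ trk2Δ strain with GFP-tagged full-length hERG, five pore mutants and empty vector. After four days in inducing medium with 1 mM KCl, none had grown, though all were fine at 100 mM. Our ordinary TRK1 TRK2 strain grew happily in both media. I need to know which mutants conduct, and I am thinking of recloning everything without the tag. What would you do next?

Hold off on recloning and raise the potassium. Working hERG is expected to fail at 1 mM, which is roughly five to ten times too low. It eases the host's potassium requirement only modestly, so rescue appears around 5–10 mM, just short of where empty vector starts growing. A C-terminal GFP is unlikely to be responsible. Your ordinary strain cannot validate the medium, because it grows on trace potassium.

1. Grow unmutated hERG and empty vector with 100 mM KCl, then wash well.
2. Seed both at OD 0.05 in your inducing base, buffered to pH 6.0 without potassium, at 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM KCl.
3. Follow them at room temperature for four to five days, and fit ln(blank-corrected OD) against time.
4. Subtract the vector slope from the hERG slope. Keep the concentration with the biggest repeatable gap and almost no vector growth.
5. Retest your mutants there with both controls and a known dead allele.

Not every lab gets this rescue, so make sure your controls separate before interpreting the mutants.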